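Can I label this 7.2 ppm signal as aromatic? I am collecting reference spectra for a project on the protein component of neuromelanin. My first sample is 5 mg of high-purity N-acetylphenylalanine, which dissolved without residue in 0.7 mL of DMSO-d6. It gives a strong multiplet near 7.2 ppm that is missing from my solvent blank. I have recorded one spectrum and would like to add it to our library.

A hasty assignment at 7.2 ppm would mistake a loosely bound compound for pigment if this were a first neuromelanin extract. Only about 5% of that pigment dissolves, which exaggerates soluble traces, so you would first re-extract the pellet and measure diffusion.

Your pure compound dissolved entirely, so nothing has been selectively enriched. Go ahead as usual: check that the multiplet integrates to five protons against three for the acetyl signal, and assign it to the aromatic protons. One spectrum and a blank are enough.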